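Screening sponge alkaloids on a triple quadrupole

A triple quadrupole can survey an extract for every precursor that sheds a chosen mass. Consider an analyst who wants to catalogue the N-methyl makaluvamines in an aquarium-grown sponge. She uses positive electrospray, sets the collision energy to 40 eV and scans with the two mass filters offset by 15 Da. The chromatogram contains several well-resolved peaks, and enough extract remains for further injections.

These peaks are only candidates, because methyl-free pyrroloiminoquinones also lose •CH₃ and CH₄, apparently through core rearrangement. Acquire full product-ion spectra, and obtain precursor formulas by accurate mass. Assign putative N-methylation when an N-methyl reference spectrum matches, or when precursor and core fragments both exceed the unmethylated parent's by CH₂, moving the makaluvamine core from m/z 188 to 202. Consider O-methyl, S-methyl and side-chain carbon as alternatives. These markers are not validated across instruments, so first confirm that they distinguish methyl-free makaluvamine I from N-methyl makaluvamine A.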